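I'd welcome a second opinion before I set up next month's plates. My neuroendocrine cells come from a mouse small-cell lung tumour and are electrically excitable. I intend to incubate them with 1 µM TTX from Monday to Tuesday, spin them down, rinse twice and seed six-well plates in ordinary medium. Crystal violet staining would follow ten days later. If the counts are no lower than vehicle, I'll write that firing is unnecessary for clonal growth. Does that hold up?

It doesn't, because Tuesday's rinses end the inhibition just as clonal growth begins. In excitable mouse cells of this cancer, that sequence can raise colony numbers, whereas keeping TTX present lowers them. You could dismiss firing in a line that depends on it.

Here is what I would run.

1. Seed untreated cells on Monday, along with a non-excitable line that should show no response.
2. On Tuesday, add 1 µM TTX or vehicle.
3. Keep that concentration through all medium changes, and stain after ten days.

If a later experiment forces you to pretreat, validate that first. Wash three sets of cells identically and seed equal viable numbers: vehicle, a 24-hour block that is then removed, and a block that is restored after washing and kept throughout. Should the washout set equal or beat vehicle, pretreatment is no substitute. Should both drug sets fall equally, it may serve for that duration. Should neither move, check that the cells are firing and that TTX stops them.

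Base your statement about clonal growth on the plates that still contain TTX on staining day.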